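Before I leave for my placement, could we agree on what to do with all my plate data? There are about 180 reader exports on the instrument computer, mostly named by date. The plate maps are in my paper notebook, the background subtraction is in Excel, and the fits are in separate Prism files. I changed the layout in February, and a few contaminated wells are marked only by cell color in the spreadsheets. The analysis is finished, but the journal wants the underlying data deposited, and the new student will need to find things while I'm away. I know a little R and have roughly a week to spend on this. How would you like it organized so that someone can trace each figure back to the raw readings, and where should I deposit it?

I'd make one self-contained folder and deposit it on Zenodo, which is free and provides a DOI, unless the journal specifies another repository. Keep the finished analysis as it is, and spend the week linking it together:

- Put untouched exports in raw/, keeping their names. Back these up first.
- Transcribe each layout into maps/ as a CSV giving well, cell line, drug, concentration and units. Include notebook scans.
- List every export in plates.csv, with date, experiment, biological replicate and layout, making the February change explicit. Mark unused plates.
- Record the colored wells in exclusions.csv, with plate, well and reason, because colors vanish on export.
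- Put Excel and Prism files in analysis/, with CSV copies of the data and fits.
- Link each panel to its Prism file, workbook and plates in figures.csv.

Allow two days for the inventory and maps, starting with published plates, and two for an R script that joins everything into one table with a row per well. Check that it matches Excel on plates from before and after February.

Use the last day for a README covering background subtraction, normalization, fit settings and software versions, then have the student trace one figure unaided. Reserve the DOI for the manuscript, keep a copy on the lab server, and give someone who is staying edit access.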